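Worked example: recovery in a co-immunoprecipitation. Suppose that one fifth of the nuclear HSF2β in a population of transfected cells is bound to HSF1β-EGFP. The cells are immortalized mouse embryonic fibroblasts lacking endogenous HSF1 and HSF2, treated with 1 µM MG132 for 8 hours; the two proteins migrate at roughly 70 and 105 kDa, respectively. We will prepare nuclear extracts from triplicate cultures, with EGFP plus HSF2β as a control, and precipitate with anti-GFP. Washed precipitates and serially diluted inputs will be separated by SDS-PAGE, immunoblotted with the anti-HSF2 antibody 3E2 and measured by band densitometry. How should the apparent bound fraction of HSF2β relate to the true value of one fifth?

The apparent bound fraction should come out at or below one fifth, approaching it only if capture is nearly complete and the complexes survive washing.

To calculate it, read the precipitated HSF2β band against the input dilutions within their linear range, correct for the share of each sample loaded, and subtract the EGFP control. With perfect recovery, the whole precipitate would match 20% of the starting extract. In practice, anti-GFP leaves some fusion protein behind, and some HSF2β is lost during handling. As a rough illustration, capturing 80% of the fusion and retaining 75% of its partner gives 0.20 × 0.80 × 0.75 = 0.12.

Could 3E2 inflate the result by recognizing the related HSF1β fusion, which is concentrated on the beads? For that to matter, the extra signal would have to fall within the band being measured. The fusion runs at about 105 kDa and HSF2β at about 70 kDa, and SDS-PAGE separates these easily. Even if the antibody did cross-react, it would produce a separate, higher band that is excluded from the densitometry. The cells also have no endogenous HSF1 to migrate near HSF2β.

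The 70 kDa signal above the control therefore represents co-precipitated HSF2β. Triplicates show how reproducible the recovery is, but do not restore the losses, so the measured fraction is best read as a lower estimate of the true 20%.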